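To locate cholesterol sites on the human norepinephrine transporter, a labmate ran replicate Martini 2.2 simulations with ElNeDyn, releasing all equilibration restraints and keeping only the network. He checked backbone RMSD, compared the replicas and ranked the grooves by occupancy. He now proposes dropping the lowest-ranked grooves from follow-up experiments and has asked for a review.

Trusting occupancies once backbones settle and replicas agree is customary, but it misses side chains that rotate from core to membrane in every run and reshape a site. Before discarding grooves, he should track the tip-to-core distances of their bulky residues against the mapped atomistic structure. Any that remain exposed, although experiments and atomistic simulations place them inward, should be restored and internally restrained through a fresh equilibration and all of production. Evidence is limited to one residue position, so he should compare both rankings. An intact groove with low occupancy may really be weak.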